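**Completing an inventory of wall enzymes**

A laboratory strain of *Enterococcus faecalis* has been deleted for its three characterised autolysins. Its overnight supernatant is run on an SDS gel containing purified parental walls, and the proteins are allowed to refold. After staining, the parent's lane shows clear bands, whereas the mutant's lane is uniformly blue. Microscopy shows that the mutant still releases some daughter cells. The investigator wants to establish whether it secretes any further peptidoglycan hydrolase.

The customary approach is to keep using parental walls, but these favour strongly lytic enzymes. A band appears only where material leaves the gel, and a densely cross-linked network probably survives limited cutting. Borrowing another strain's walls can reduce sensitivity further.

Instead, weaken the substrate within the same genetic background. Use the Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative, which lacks class A penicillin-binding proteins and has fewer cross-links. Harvest it at an OD600 near 0.3, then wash and autoclave the cells. Strip half with trichloroacetic acid and wash again. Both halves are needed because removing wall polymers abolishes some activities and enhances others.

Cast each preparation separately at about 0.2% weight/volume, and load about 20 µL of supernatant. Renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Stain with 1% methylene blue in 0.01% potassium hydroxide.

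Support for this approach rests on one enzyme, so check the benefit against identically prepared parental cells. Even on weakened cells, a blank lane cannot prove absence.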